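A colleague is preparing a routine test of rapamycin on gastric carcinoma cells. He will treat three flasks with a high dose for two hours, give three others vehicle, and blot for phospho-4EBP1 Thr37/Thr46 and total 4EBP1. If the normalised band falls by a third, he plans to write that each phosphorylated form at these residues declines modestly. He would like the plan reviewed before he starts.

That conclusion would not follow from a pooled band. In MKN45 gastric cells, high-dose rapamycin sharply lowers doubly phosphorylated Thr37/Thr46 while roughly tripling the singly phosphorylated form, and the antibody detects both.

He should combine heavy-isotope-labelled treated lysate with equal light control protein, digest it, and capture the peptides with his antibody. MALDI then separates the forms by 80 Da. He should replace his proposed sentence with each form's heavy/light ratio, and base the response claim on added 4EBP1 pSer65/pThr70 and RPS6 pSer235/pSer236 blots, normalised to totals.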